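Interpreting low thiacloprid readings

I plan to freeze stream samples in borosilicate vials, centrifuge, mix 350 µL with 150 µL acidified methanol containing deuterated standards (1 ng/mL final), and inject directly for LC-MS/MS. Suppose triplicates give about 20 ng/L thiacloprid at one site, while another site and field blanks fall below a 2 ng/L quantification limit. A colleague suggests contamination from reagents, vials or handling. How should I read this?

Contamination deserves consideration at these concentrations, but it must explain the pattern. After dilution, 20 ng/L becomes 14 ng/L in the vial, alongside 1,000 ng/L of deuterated standard. About 1.4% unlabelled thiacloprid in that standard could supply the signal, but it would also appear in the blanks and at the other site. The same holds for contaminated methanol or a contaminated vial batch. Any shared background is below 2 ng/L, less than a tenth of the reading.

Sporadic handling contamination or injector carryover could affect selected samples. However, it would have to add similar amounts to all three replicates while sparing everything else. Carryover normally declines over successive injections, and handling contamination is erratic, so neither is likely.

A site-specific interfering compound would escape the blanks, but would need to match both the retention time and the qualifier ion ratio, which routine peak review checks. The deuterated standard corrects for ordinary ion suppression.

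The result is best read as a real detection of about 20 ng/L thiacloprid at the first site when sampled. The second site should be reported as below 2 ng/L, which does not establish absence. The controls argue strongly against the colleague's explanation.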